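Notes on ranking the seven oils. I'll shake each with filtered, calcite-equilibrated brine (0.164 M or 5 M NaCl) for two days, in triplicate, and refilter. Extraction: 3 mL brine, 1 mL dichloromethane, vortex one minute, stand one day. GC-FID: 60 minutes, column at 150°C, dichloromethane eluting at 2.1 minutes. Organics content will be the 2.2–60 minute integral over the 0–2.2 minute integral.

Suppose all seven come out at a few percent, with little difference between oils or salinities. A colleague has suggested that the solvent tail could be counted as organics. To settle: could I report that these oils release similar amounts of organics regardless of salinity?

The ratio measures dissolved organics only if the signal after 2.2 minutes comes from the oils. That boundary lies just six seconds after dichloromethane elutes, and solvent peaks are heavily overloaded and commonly tail for much longer. Only a few percent of the solvent area needs to fall beyond the boundary to produce the entire result. Integrating for almost 58 minutes also accumulates any baseline offset or column bleed.

The expected real signal provides a comparison. Oils typically release roughly tens to a few hundred milligrams of organics per litre of water. At 100 mg/L, 3 mL of brine supplies 0.3 mg to about 1,300 mg of dichloromethane, or roughly 0.02% by mass. Allowing for the detector's weaker response to dichloromethane gives an area ratio of around 0.1%. A few percent would require grams per litre, which is implausible for all seven oils, especially in 5 M NaCl, where salting out should lower the solubility of neutral organics severalfold or more. A nearly constant solvent background explains both the size and the uniformity of the readings.

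Real differences could also be missed because light aromatics may elute with the solvent at 150°C, while polar acids may stay in the brine or on the column.

Similar release therefore cannot be reported. The colleague is probably right, and these numbers would mostly reflect solvent tail and baseline, leaving the oils unranked. Neat dichloromethane and oil-free extracts of both brines should be run with identical integration, and will probably give much the same few percent. The samples should then be remeasured with a temperature programme starting near 35–40°C, integrating resolved peaks against an internal standard, with blanks and spike recoveries at both salinities. Acidifying before extraction will improve acid recovery, and a chloride-tolerant organic carbon measurement on the unextracted brines would check the totals.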